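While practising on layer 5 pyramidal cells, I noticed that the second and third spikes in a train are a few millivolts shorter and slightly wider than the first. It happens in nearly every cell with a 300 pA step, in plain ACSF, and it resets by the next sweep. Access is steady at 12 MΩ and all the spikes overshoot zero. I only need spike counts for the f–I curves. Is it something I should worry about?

No, this is normal for layer 5 pyramidal cells. During a train, some sodium channels remain inactivated from the previous spike, which lowers the peak, while potassium channel inactivation slows repolarization and widens the spike. Both recover between sweeps, and your steady access and overshooting spikes point to healthy recordings.

Your counts won't be affected as long as the detection threshold catches the smaller spikes. Set it at around −10 mV, check it by eye on your largest current step, where the spikes shrink most, and carry on with the f–I curves.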